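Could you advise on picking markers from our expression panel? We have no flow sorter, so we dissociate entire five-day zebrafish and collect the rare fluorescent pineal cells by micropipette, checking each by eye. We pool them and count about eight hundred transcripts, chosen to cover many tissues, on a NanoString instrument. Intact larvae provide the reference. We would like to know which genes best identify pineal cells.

Picking by eye can still collect digestive cells that autofluoresce or weakly express your reporter. In a pool, their abundant, organ-exclusive transcripts can outrank pineal genes whose counts lie nearer background.

Label your highest-ranked genes by tissue first. Set aside any block of pancreatic enzymes, and flag genes that follow it across pools. Next, locate established pineal-restricted markers and consider candidates at least that far down. Confirm them by in situ hybridization in intact larvae, since remeasuring the pools would repeat any contamination.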